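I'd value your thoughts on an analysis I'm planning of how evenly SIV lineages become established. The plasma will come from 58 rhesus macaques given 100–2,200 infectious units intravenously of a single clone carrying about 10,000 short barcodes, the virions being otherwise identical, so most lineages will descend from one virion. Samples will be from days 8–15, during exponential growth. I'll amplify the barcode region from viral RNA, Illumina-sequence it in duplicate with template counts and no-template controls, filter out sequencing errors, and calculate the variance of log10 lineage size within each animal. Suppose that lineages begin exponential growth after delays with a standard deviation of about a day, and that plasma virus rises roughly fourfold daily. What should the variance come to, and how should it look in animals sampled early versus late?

Barcode read fractions measure each lineage's share of plasma RNA. Fourfold daily growth is 0.60 log10 per day, so a one-day standard deviation in delay gives a variance of 0.60², or about 0.36. Once lineages grow at the same rate, their ratios stay fixed. Without differing delays, only a small variance from sampling and shared barcodes would remain.

Barcode effects on fitness could also spread lineage sizes. Over ten days, however, growth rates would need a standard deviation of about 10% to produce 0.36, whereas 2% would add only about 0.015. Large effects are unlikely for short tags in an otherwise identical clone. They would also show up as variance rising with time and the same barcodes dominating in different animals.

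Shared barcodes matter little. Even at 2,200 founders, only about a tenth of detected barcodes would have multiple founders, assuming a reasonably even library.

Limited sampling could add noise or hide small lineages. Most lineages should lie within about sixteenfold of the median, so roughly 100 templates per lineage on average would capture nearly all of them. That means about 200,000 templates at the highest dose, where viraemia also rises soonest. The template counts and duplicates will identify any sample that falls short.

The variance should therefore be about 0.36, and about the same in animals sampled early and late. Later animals will have far more virus, but the spread of log lineage sizes should remain as the initial delays set it.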